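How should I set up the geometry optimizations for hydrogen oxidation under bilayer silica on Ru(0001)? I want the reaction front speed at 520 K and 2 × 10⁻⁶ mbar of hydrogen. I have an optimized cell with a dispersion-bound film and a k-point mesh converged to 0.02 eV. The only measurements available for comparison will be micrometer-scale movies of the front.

Most people would ask about k-point sampling first, but yours is already converged well enough.

The larger uncertainty is a movable part of the structure that your measurements cannot locate. Whatever freedom you give such a part becomes an untested claim about the surroundings of each reaction step.

Here that part is the silica. Pinning it laterally can raise the OH + H barrier by roughly 0.7 eV, probably by leaving the transition state away from a ring center, yet it speeds water escape. One setup alone could thus mislead you in either direction about which steps are slow.

Compute the pathway twice from your optimized cell: once with the film fully relaxed, and once with its x and y fixed and z free. Avoid freezing it outright, since it needs to lift over adsorbates. Include passage through each silica layer, because hydrogen entry can govern front speed near your pressure while the registry-sensitive water steps do not. Solve a kinetic model for each series, then scale each step's forward and reverse constants together to learn whether the disputed barriers affect your speed.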